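When a sample yields less than expected, where is the rest? Marine ecologists collect microbes on sterilising filters, but many of the smallest cells slip through. The catch underrepresents them, and the liquid that is assumed to be empty needs a finer filter to reveal what escaped.

Biochemists lose material in the opposite direction. Particles of the immune protein BAFF, coated with a soluble receptor, precipitate on ice for unknown reasons. Keeping only the liquid after a cold spin loses nearly all the complex, although warming the pellet recovers it. In each case, the routine chooses a fraction that the target need not occupy.

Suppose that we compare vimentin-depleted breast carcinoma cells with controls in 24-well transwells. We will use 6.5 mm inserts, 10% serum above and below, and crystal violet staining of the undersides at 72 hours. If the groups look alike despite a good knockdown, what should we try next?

This readout requires cells to stay where they arrive. Whenever recovery depends on such a property, changing that property can hide a change in amount. The membrane is our filter, and the lower well is our unexamined filtrate. Vimentin depletion can increase shedding, so we risk calling an effective knockdown inactive.

Cells can cross and fall into the well while underside counts hold steady. Repeat the assay and keep the plate. Count viable cells in the lower medium, fix the floor with 70% ethanol, wash gently twice with PBS, and count eight random fields. Scale floor counts to 1.9 cm² and underside counts to 0.33 cm², then report attached cells, shed cells and their sum.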